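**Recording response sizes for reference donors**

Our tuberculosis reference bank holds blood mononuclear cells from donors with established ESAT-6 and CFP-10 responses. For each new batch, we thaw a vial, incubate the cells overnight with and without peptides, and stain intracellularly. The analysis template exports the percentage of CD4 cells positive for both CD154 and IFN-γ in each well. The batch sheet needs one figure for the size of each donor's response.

The exported gate requires IFN-γ, so ordinary subtraction is appropriate. Overcounting becomes a concern when CD154 alone, with its high overnight background, decides who is sensitised. This gate excludes cells expressing only CD154.

1. Glance at the unstimulated value as usual, because laboratories' experience of CD154 background is mixed.
2. Subtract it from the stimulated percentage, because spontaneous activation is not part of the response.
3. Enter the difference on the batch sheet with both raw values, so that later batches can be compared.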